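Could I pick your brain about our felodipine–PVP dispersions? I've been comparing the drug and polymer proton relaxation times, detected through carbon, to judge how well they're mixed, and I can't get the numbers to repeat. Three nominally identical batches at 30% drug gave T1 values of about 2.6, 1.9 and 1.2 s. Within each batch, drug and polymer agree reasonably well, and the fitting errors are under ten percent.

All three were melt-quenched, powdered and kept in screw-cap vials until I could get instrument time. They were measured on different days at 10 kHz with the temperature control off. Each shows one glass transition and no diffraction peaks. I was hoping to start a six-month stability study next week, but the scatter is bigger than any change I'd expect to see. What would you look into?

I'd look at water first. PVP picks it up readily, even in screw-cap vials, and the added mobility changes T1 for both components. Their agreement within each batch still suggests mixing over tens of nanometres.

Check each batch by Karl Fischer or TGA, expecting the 1.2 s one to be wettest. Then vacuum-dry portions to constant mass at room temperature, pack under dry nitrogen with sealing caps, and remeasure in one session. Regulate at 25 °C, allowing 15 minutes to settle, since temperature is the next suspect. If scatter persists, standardise the grinding and time since quenching.

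For the study, repack one batch three times to establish repeatability, and track water content and the drug-to-polymer T1 ratio. Add T1 rho, which detects separation over a few nanometres.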